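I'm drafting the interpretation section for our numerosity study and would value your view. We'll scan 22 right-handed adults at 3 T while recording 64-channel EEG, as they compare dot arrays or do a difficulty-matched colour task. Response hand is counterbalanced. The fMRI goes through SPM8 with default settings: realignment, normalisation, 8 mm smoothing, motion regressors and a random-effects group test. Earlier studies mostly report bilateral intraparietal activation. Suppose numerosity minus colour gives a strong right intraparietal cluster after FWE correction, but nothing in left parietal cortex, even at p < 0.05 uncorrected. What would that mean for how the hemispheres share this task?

The tempting reading is right-hemisphere dominance, which is plausible for dot arrays. Yet a usually bilateral task leaving no trace anywhere in left parietal cortex, at so lenient a threshold, would be surprising. With 22 people, even a modest effect should show somewhere, and noise alone often supplies a few voxels.

Response hand is an unlikely explanation because you counterbalance it. Variation in sulcal anatomy could weaken a group effect, but after 8 mm smoothing it should hardly erase one. The colour task might recruit left parietal cortex just as strongly as numerosity does, cancelling it in the subtraction. That is possible, and would mean shared involvement, but it presumes that those voxels were tested.

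They might not have been. By default, SPM8 keeps only voxels whose intensity exceeds 80% of the global mean in every scan, and the group analysis keeps only voxels present in every participant. That works well for evenly bright images. Your participants will be wearing 64 electrodes and their leads, which can disturb the radiofrequency field and darken the underlying cortex, sometimes asymmetrically where wires are bundled. A dim left parietal patch in just one person could remove that region from the entire group analysis. It would then look blank at every threshold, with no warning on the results map.

Before interpreting the absence, overlay the group mask.img on both intraparietal sulci. If there is a hole, trace it to the individual masks and re-estimate with a lower masking threshold and an explicit brain mask, provided usable signal remains. Once both sides are covered, compare right and left contrast estimates directly in independently defined, mirrored regions, since significance on one side alone does not establish a difference.

For now, I would write that the result supports right intraparietal involvement and leaves the division between hemispheres unresolved. Masking is a real risk rather than a diagnosis, but I am confident that the blank map alone cannot establish lateralisation.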